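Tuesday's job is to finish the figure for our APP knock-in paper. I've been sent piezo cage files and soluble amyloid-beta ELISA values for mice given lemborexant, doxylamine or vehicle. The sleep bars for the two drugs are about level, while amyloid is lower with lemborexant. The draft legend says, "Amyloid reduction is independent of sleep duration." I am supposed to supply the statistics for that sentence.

The natural first move is to test the two sleep bars, find no difference and approve the legend. But those bars really measure time spent still and breathing regularly. Doxylamine is a sedating antihistamine, so its bar could contain much more quiet wakefulness. Normalizing to vehicle won't remove an error that the drug itself creates.

I can look for extra dark-phase sleep today as a warning sign, although finding none wouldn't clear us. Nor can I borrow a correction, since the evidence is thin and concerns another antihistamine.

I need some mice recorded with EEG/EMG and piezo together under all three treatments, dosed exactly as before. For each phase I'll take piezo minus EEG as the bias, then subtract each drug's excess bias over vehicle from its apparent gain. What settles it is the direct drug comparison on EEG total and NREM sleep, with intervals tight enough to exclude a meaningful part of the gain.

Until then, my legend reads, "Amyloid differed despite similar piezo estimates. Sleep duration, sleep architecture and sleep-independent effects remain possible explanations."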